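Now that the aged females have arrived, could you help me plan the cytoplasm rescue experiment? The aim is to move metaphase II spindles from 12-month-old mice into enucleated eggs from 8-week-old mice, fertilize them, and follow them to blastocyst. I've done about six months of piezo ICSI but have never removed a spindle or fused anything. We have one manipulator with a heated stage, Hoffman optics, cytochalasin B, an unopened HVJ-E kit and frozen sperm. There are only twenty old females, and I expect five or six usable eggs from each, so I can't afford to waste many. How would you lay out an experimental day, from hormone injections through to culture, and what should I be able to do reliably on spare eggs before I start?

Practise on young eggs first, allowing four to six weeks. Aim for three consecutive sessions with 90% enucleation survival, 80% fusion and normal fertilization and blastocyst rates near your ICSI controls. Learn to spot the spindle as a clear patch under Hoffman, confirming removal with Hoechst in practice eggs only.

Then use three or four old females per day:

1. Give both ages 5 to 7.5 IU PMSG, then hCG 48 hours later. Equilibrate KSOM overnight.
2. Collect and denude 13 to 14 hours after hCG.
3. Put batches of five to ten in HEPES medium with 5 µg/mL cytochalasin B for five minutes at 37°C, since cooling disassembles spindles.
4. Open the zona by piezo and enucleate young eggs with a blunt 15 µm pipette. Remove old spindles with minimal cytoplasm.
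5. Dip each karyoplast briefly in HVJ-E and lodge it against a cytoplast. Aliquot the kit and titrate it beforehand.
6. Wash, check fusion at 30 minutes, and rest another 30.
7. Inject sperm heads by about 18 hours after hCG, excluding eggs with a fresh polar body.
8. Culture, scoring pronuclei at six hours, cleavage at 24 and blastocysts at 96.

Transfer can activate eggs, restarting meiosis during the rest. Once you're quick, try injecting intact recipients first, away from the spindle, then immediately doing steps 3 to 5 with 1.2 µg/mL cytochalasin, washing after fusion and culturing. This may not help in every lab, so compare both orders on spare eggs before choosing.

Include young into young transfers and intact ICSI at both ages, reserving a third of the old eggs for that. Your roughly 110 eggs will reveal only a large rescue, and young cytoplasm cannot undo existing aneuploidy.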